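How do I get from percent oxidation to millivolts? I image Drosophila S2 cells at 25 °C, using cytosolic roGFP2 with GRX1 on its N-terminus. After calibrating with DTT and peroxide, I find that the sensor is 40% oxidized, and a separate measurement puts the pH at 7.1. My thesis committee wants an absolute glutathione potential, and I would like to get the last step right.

The natural first try is the standard −280 mV midpoint, since a catalyst cannot shift an equilibrium. But fusing GRX1 on modifies the sensor itself, and can lower its midpoint by around 10 mV. Use −290 mV for your construct:

E = −290 + 12.85 ln(0.40/0.60) − 59.16 × 0.1 ≈ −301 mV.

The standard value would make your cells look about 10 mV too oxidizing. Support for the shift is still slim, so if possible, titrate your purified fusion alongside free roGFP2 and use your fitted midpoint. Report both midpoint and pH.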